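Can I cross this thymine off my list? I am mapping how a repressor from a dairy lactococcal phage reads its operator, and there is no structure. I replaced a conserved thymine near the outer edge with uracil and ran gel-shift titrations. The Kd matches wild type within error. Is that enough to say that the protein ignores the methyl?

Best answer: Not yet. Without the methyl, the complex may rearrange and recover the lost energy. Measure C:G and 5-methyl-C:G at that position too, and compare RT ln[Kd(C)/Kd(5-methyl-C)] with replicate error. Then footprint the thymine, uracil and methylcytosine duplexes with DNase I, both free and saturated with repressor. Methylcytosine rescue with a normal footprint supports methyl recognition. If uracil changes cleavage only when protein is bound, your Kd describes a different complex. Evidence for this comes from one position in one protein, so check your own.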